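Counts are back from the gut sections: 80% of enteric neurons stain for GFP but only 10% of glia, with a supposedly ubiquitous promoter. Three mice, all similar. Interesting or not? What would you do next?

Possibly, but I'd bet on under-detection in glia before biology. Enteric neurons have large cell bodies, whereas glia have a thin rim of cytoplasm beside those bright neighbors, so weak or fixation-masked GFP disappears there first. Three similar mice show reproducibility, but they also share a protocol. Missing 20% of neurons hints at limited sensitivity too.

The next possibility is that expression really differs, since CAG, CMV and similar promoters vary by cell type and integration site. If GFP was delivered by AAV, tropism becomes my first choice, and if it depends on Cre, check recombination.

Start by reimaging the existing slides by confocal, letting the neurons saturate and scoring GFP around each glial nucleus. A continuous spread of intensities just below your cutoff suggests a threshold problem.

Then stain adjacent sections with and without retrieval (10 mM citrate, pH 6, 95°C, 15 minutes), using a polyclonal anti-GFP overnight at 4°C with 0.3% Triton. Use Sox10 to count glia and HuC/D for neurons. Heat kills native GFP fluorescence, which lets you rely on a far-red secondary, away from most gut autofluorescence. Run GFP-negative gut alongside to set the threshold, and score blind.

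If you have another mouse, look at native GFP in a live myenteric plexus preparation, then fix it flat in 4% PFA for one to two hours and stain it. Whole mounts show glia much better than sections do. If the glial fraction jumps with any of these changes, the original gap was largely technical.

If it stays near 10%, confirm it without the GFP antibody, using in situ hybridization for GFP and Sox10 or flow cytometry with a glial marker. A confirmed difference matters if you plan to label or manipulate glia, and you would want a Sox10 or Plp1 driver instead. It becomes biologically interesting if the positive glia form a consistent subset, so record whether they lie in ganglia, muscle or mucosa.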